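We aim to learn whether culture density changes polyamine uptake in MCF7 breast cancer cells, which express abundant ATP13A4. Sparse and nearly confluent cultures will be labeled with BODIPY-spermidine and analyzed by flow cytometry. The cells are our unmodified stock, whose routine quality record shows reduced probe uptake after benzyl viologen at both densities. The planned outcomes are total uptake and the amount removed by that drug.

**Control selection.** Benzyl viologen can mislead when it is carried into a different cell background to block uptake driven by overexpressed ATP13A4. These cells use their native transport system and already respond to the drug under both culture conditions. We will therefore use benzyl viologen with the ordinary subtraction.

**Procedure.**

1. We will seed both densities from the same flask and repeat the experiment on independent days. Each density will have vehicle, inhibitor and unstained wells.
2. All wells will receive fresh medium containing heat-inactivated serum, which limits oxidation of the probe. Aminoguanidine will be left out because it might disturb endosomal uptake.
3. Cells will be pretreated with 1 mM benzyl viologen or vehicle for 90 minutes.
4. We will add 1 µM BODIPY-spermidine for two hours, then wash and harvest the cells.
5. We will record mean fluorescence from live single cells at constant instrument settings, noting viability for every sample.

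**Analysis.** Each reading will be corrected using unstained cells of the same density. Total uptake will be the corrected vehicle signal. Drug-sensitive uptake will be vehicle minus treated signal, and dividing this by the vehicle signal will give the sensitive fraction. Replicate wells will be averaged within each day. We will compare densities using paired differences across days and report the mean difference with its 95% confidence interval.

**Reporting.** A change in both total and drug-sensitive signal will support an effect of density on inhibitable polyamine uptake. Residual fluorescence will be shown separately, because it may include unblocked transport as well as bound probe. We will call the outcome benzyl viologen-sensitive uptake, since the drug does not identify which protein is responsible. That quantity answers the question posed, and no replacement blocker is needed.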